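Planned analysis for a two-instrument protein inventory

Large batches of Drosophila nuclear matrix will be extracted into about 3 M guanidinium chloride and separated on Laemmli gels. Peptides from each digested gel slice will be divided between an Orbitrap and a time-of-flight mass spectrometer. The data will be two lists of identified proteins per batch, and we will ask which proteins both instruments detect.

Routine precipitation would add avoidable work. Plentiful fly matrix extracts support reproducible in-gel proteomics without it, despite a guanidinium–dodecyl sulfate aggregate, and we expect that on either spectrometer.

After equalizing guanidinium at 3 M, we will boil 100 μl portions with 25 μl of 5× Laemmli buffer and load them. Once running at 80 V has produced the aggregate and carried dye into the stacking gel, we will switch off, flush the wells, renew the gel compartment's buffer, and finish.

Losses to the aggregate remain uncertain, so we will compare identifications only.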